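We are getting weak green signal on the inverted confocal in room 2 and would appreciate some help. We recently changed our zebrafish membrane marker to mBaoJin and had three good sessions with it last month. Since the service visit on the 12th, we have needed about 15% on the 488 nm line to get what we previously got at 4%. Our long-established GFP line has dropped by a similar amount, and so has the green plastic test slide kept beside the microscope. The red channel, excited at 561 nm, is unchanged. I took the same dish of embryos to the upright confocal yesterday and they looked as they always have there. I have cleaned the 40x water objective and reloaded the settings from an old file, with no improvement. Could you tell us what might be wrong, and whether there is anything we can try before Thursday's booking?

The likeliest fault is reduced 488 nm power reaching the sample, probably from a fibre coupling or calibration disturbed during the service. The dim test slide and normal embryos on the upright clear mBaoJin, and the unchanged red channel argues against the objective. The other real possibility is a change in green detection.

I would contact the facility manager today, as an engineer may be needed, and then try these in order:

1. Measure power at the objective. Borrow a meter and test 488 and 561 nm at fixed percentages against any earlier records. A roughly fourfold drop at 488 would explain everything. Without a meter, compare transmitted light detector images with ones from before the service at identical settings, if you have them.
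2. Check the laser's operating state. If it is an argon laser, make sure it is warmed up, out of standby and at its usual tube current. Old files may not restore this.
3. If the power is normal, check the dichroic, emission window and detector mode, since old settings can load incorrectly after an update. Send the green signal to the detector you use for red. Recovery points to the usual green detector or its filter.
4. Open the pinhole fully while imaging the slide. Both channels will brighten, but a much larger gain in green than you get in red on a similar sample suggests misalignment in the green path.

Leave laser and pinhole alignment to the engineer. Send them before and after images with your 4% and 15% figures, and ask for it to be treated as a follow-up to the visit on the 12th.

If low 488 nm output is confirmed and stable, using 15% on Thursday is reasonable, because the embryos receive about the same light as before. If detection is at fault, that is nearly four times the dose, so use the upright for long movies or intensity comparisons. After the repair, start again at 4%.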